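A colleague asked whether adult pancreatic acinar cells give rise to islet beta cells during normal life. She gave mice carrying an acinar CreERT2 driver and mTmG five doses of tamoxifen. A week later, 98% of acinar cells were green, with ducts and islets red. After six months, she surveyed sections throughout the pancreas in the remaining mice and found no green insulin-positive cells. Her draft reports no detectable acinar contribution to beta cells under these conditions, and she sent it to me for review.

A hasty negative trace can mistake unrecombined descendants for an unrelated lineage. That happens when limited Cre activity and an inefficient reporter leave most of the starting population unmarked, and it calls for comparing reporters. Here, however, 98% of acinar cells were labeled before the chase. Recombination was close to saturation, so another reporter would have almost nothing left to mark, and any appreciable contribution should have produced green beta cells. I told her to keep mTmG, state how many cells and animals she scored, and submit the conclusion as written.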